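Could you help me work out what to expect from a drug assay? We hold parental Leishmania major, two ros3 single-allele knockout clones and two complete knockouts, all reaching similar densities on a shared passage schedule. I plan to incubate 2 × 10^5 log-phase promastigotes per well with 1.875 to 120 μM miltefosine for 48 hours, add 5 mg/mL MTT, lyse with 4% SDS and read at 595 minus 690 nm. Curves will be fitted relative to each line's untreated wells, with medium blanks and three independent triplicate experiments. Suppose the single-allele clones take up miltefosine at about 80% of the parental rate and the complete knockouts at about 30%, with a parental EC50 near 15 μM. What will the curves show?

Each line is compared with its own untreated wells, so fixed differences in cell number or MTT reduction per cell cancel. Growth rate does not cancel completely, because a slower line completes fewer divisions in 48 hours and can appear less sensitive to growth inhibition. Imitating a threefold shift would require a substantial growth defect, however. Similar densities on a shared passage schedule argue against that, and log-phase seeding limits differences in lag. Miltefosine also kills promastigotes over a fairly narrow concentration range, so modest growth differences should move the midpoint little.

A second question is whether uptake remains limiting at high doses. Miltefosine is an amphiphile, and its transporter-independent entry and direct membrane damage could compress the knockouts' advantage. Serum binding, if the usual supplemented medium is used, reduces the free concentration considerably. This effect is more likely to steepen the upper end of the curve than to erase resistance.

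If killing requires a similar internal dose and accumulation scales with uptake, EC50 should vary roughly inversely with uptake rate. The parental curve should therefore cross 50% near 15 μM, the single-allele curves at roughly 19 μM and the complete knockout curves at roughly 50 μM. The single-allele shift of about 1.25-fold is small against twofold dilution steps and may not be statistically distinguishable from parental. The complete knockouts should shift clearly rightwards by roughly threefold, retaining much of their signal at 30 μM and losing most by 120 μM, although their lower plateau will be less well defined.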